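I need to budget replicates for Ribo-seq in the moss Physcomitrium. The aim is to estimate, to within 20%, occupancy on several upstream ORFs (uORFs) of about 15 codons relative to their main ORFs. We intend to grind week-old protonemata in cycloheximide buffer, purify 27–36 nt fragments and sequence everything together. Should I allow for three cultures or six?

Every culture will pass through the same size cutoff. Replication averages away scatter, but a cutoff that consistently takes more from the numerator than the denominator leaves an error that no number of repeats can reduce.

This one excludes vacant-A-site footprints, about 21–25 nt long, which persist in cycloheximide. In flowering plants they can gather near start codons, and perhaps at stops and in leaders too. If moss behaves similarly, my tiny uORFs will be undercounted relative to their main ORFs, and six cultures could give a tight interval around a low value. I can only suspect this, as the evidence leans on one lab and isn't consistent across others. The bias could sit well inside my 20%, or exceed it.

So I'll budget first for three cultures cut at 20–38 nt. I'll identify the size classes from read ends at stop codons, make sure the short class is periodic, and normalize each separately to look for positional enrichment. Comparing long-only and combined ratios should show the size of the bias. I'll then use the scatter of the combined ratios to decide whether to add three more.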